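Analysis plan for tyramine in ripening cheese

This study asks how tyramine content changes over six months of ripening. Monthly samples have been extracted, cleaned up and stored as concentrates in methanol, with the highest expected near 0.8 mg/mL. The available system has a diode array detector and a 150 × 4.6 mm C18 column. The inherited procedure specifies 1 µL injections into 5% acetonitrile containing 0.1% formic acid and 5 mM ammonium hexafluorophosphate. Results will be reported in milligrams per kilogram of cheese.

The inherited conditions will be revised before any samples are measured. Tyramine is a small, polar cation at this pH, and much of its retention will come from the chaotropic counterion. With so little salt, a methanolic injection can yield misshapen peaks that differ from run to run, even though it occupies less than a thousandth of the void volume. Neither the small volume nor adequate retention will be accepted as proof of reliability. The first two steps provide the main protection.

1. We will prepare the aqueous component with 20 mM ammonium hexafluorophosphate, keep 0.1% formic acid throughout and begin at 5% acetonitrile and 25 °C.
2. We will transfer the concentrates into mobile phase, verify recovery with spiked portions and make the calibrants in the same solvent. If both methanol and low salt prove unavoidable, we will inject 0.5 µL and confirm that sensitivity is sufficient.
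3. We will calculate k = (tR − t0)/t0 from the retention time and void time. Excess retention will be reduced with acetonitrile or temperature before any salt is removed, using the roughly linear fall of log k with organic fraction.
4. We will overlay six injections at the highest concentration, in the final solvent and volume. Acceptance requires consistent widths, tailing and areas, with no shoulders that come and go.
5. If the profiles disagree, we will inject the same mass in methanol and in mobile phase, then vary volume at constant mass. Distortion that follows solvent or volume implicates the plug, while distortion that persists regardless suggests overload.
6. We will compare the spectrum of any additional peak with that of tyramine before assigning it to another cheese component.
7. Once shapes are stable, we will quantify by external calibration, correct for extract volume and cheese mass, and plot content against ripening time.

The starting values rest on limited experience with nicotine, and the mechanism is uncertain. Step 4 will decide whether they suit tyramine on our column.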